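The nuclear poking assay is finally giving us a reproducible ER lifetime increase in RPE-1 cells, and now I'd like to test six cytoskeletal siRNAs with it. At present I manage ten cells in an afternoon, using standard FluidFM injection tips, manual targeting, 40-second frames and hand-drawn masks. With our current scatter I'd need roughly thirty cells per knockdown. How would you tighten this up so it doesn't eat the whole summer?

Check your tip first. Standard injection tips are pyramids, which load the ER directly and can give a reproducible rise that masks cytoskeletal effects. Sharpened cylinders (1 µm aperture, 50° bevel) load more locally. RPE-1 may behave differently, so pilot both with cytochalasin D versus DMSO and choose the better separation, even if the ER rise is smaller.

Then automate the masks, shorten each measurement and screen in two stages. Six knockdowns plus a control at thirty cells each is 21 afternoons now, or about nine if you reach 25 cells per session.

1. Segment with Cellpose or ilastik on intensity images, and use a fixed perinuclear ring, scoring the envelope separately. Validate against your existing masks.
2. Reanalyse the first 10 and 20 seconds of old frames, pooling photons into one decay per region. If scatter barely grows, use the shorter frames.
3. Mark 15 to 20 nuclei on an overview, and script one baseline and one hold image at each, with fixed force and timing. Finish imaging before retracting, since withdrawing a pyramid can raise lifetime again. Analyse paired changes.
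4. Stagger reverse transfections, starting around 10 nM for 48 to 72 hours, and stain the next dish while measuring. Include a non-targeting control every session and verify knockdown.
5. Screen about fifteen cells per siRNA across three transfections, which will catch only large effects. Confirm the best two with thirty fresh cells and a second siRNA.

If you don't need puncture, spend one afternoon trying a 5 to 10 µm bead probe. It tolerates targeting errors better, but you'll need to re-establish the force. If you need hundreds of cells, a confiner is faster, although it tests whole-cell compression.

Before starting, check whether your scatter is mainly between days. If so, extra transfections will help more than extra cells.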